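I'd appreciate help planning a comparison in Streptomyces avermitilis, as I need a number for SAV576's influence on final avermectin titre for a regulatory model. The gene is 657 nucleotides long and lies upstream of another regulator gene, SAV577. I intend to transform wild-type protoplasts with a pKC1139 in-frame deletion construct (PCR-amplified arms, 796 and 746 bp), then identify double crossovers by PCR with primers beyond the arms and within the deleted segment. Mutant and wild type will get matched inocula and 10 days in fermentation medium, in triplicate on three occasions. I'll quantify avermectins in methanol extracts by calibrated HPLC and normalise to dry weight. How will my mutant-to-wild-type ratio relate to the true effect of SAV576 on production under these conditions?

Let's follow the number from the chromosome to the chromatogram. We first remove SAV576, and could disturb SAV577 in doing so. An in-frame deletion leaves no marker, terminator or frameshift, so we would have to remove a promoter or ribosome-binding site lying inside the coding sequence. That is unlikely if we preserve the gene's ends. Any change in SAV577 caused by losing the SAV576 protein is part of the effect we want.

Next we regenerate protoplasts and select crossovers. Our two PCRs establish that the deletion is present and the wild-type allele is gone, but cannot see changes elsewhere. Streptomyces can produce variants during regeneration, although a normally growing, normally sporulating clone is unlikely to carry one that rivals a substantial regulatory effect. A second independent deletant or complementation would confirm that.

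Then we ferment and extract. Avermectins are hydrophobic and stay mostly with the mycelium, so methanol extraction of pellet or whole broth captures the bulk. Methanol is far from saturation, and similar fractional losses cancel in the ratio. We sum the same avermectin peaks within the calibrated range, then divide by dry weight, which converts titre into yield per unit biomass.

We should therefore expect the ratio to estimate the net effect of losing SAV576 fairly, with no substantial bias in either direction. A ratio of two would mean that having SAV576 halves day-10 specific production, through direct and indirect routes together. If the model needs titre per litre, we use the same HPLC data before dividing by dry weight, and the two ratios will agree if biomass is similar.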